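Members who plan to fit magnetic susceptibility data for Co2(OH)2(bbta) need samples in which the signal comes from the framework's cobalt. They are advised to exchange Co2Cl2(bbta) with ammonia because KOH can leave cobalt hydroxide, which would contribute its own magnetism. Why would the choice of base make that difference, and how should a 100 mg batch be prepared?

The cause is unsettled. Concentrated hydroxide may strip cobalt from the linker, or KOH may precipitate stray cobalt that ammonia keeps dissolved. Ammonia works either way.

1. Soak three times in 100 mL of fresh 1 M aqueous ammonia, for 24 hours each at room temperature, because KOH can leave significant Co(OH)2.
2. Wash with water for three days to remove base, rinse with methanol, and evacuate at 160 °C for 12 hours.
3. Check by powder diffraction, since the diffraction evidence behind this advice is scant and labs disagree. Expect no Co(OH)2 peaks, and send batches showing none to the magnetometer.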